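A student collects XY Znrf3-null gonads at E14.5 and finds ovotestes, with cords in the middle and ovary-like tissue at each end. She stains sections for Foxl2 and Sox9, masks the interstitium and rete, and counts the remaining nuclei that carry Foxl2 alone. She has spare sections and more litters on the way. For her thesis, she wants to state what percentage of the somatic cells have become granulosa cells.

**Question 1. Why is her count probably too high despite the masks?**

It includes supporting-like cells (SLCs). These Pax8-expressing cells normally sit near the rete, but in this mutant they expand greatly, can express Foxl2 and appear to reach the ovarian poles. Granulosa cells remain relatively few, so the error could be large, although it has not been measured in sections.

**Question 2. How should she recount?**

She should stain Foxl2, Sox9, Pax8 and Nr5a1 together, setting the Pax8 threshold from negative-control background because the SLCs richest in Foxl2 have the least Pax8. She should score the poles, centre and mesonephric border separately. Foxl2-positive cells lacking both Sox9 and Pax8 are candidates, and her estimate is 100 × candidates / gonadal somatic cells. Foxl2/Pax8 double-positive cells are listed as possible SLCs.

**Question 3. What can her thesis claim?**

It can give only a provisional percentage, since this staining scheme is unvalidated and no known marker cleanly separates the two types. An actual proportion requires single-cell RNA sequencing of individual gonads, clustered with XX and XY controls of the same stage and strain.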